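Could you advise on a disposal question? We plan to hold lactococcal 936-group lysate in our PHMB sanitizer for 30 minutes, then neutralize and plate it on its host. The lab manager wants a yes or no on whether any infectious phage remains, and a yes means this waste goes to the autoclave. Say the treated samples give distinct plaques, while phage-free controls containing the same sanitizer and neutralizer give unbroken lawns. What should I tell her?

Your manager needs only to know whether anything survives, and those plaques would answer that. PHMB causes trouble when counts are turned into a kill figure, since titers can swing across exposure times and dilutions. Here, each plaque requires at least one infectious phage, however unreliable the total may be. The unbroken control lawns show that neither the reagents nor the host culture produced the clearings.

Run the assay as planned. If it reads as you describe, tell her that infectious phage remains after 30 minutes, and autoclave the waste.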